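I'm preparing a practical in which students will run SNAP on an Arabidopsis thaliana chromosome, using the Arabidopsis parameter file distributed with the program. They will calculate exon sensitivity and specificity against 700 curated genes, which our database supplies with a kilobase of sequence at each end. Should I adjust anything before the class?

No adjustment is needed. Flanking sequence becomes a concern when you train SNAP yourself: in Toxoplasma gondii, padding 500 to 1,000 training genes with 1,000 bases instead of 250 lowers its exon scores by up to about ten points. Your students will load a model already trained for their species, and the 700 genes serve only as the answer key. No training genes get exported, so there are no training flanks to choose. Run the supplied model and count exact exon matches within the curated genes.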